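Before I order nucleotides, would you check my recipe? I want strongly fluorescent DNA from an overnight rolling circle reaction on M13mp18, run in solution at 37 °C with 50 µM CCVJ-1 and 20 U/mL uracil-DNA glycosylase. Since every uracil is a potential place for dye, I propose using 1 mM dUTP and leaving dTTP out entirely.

You'll need dTTP as well. Your recipe suits a measurement taken within about 100 minutes, when uracil-rich reactions glow more strongly. Left much longer, they are overtaken by reactions in which dUTP is less than 2% of the two nucleotides. A quick check would seem to support your proposal, so make any comparison after the entire night, with a dTTP-only sample as the baseline.

Order both nucleotides, mix one part dUTP with 99 parts dTTP at a final total of 1 mM, and use that overnight despite its slower early rise.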